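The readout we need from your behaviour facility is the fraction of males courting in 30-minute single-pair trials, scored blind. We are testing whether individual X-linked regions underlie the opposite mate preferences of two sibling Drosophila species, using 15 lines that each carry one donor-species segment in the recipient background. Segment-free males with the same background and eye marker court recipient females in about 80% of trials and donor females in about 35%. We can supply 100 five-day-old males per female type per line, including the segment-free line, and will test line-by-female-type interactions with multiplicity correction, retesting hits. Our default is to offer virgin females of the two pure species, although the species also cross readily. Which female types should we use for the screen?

The females need to reveal a shift towards donor preference, so the first concern is whether your baselines leave room for one. Courtship of recipient females can fall from 80%, and courtship of donor females can rise from 35%, so neither is near a limit in the expected direction.

A segment could simply make males sluggish, which would resemble lost preference if you offered only recipient females. With both species, however, general sluggishness should lower both rates, whereas altered preference changes the contrast, which your interaction tests on the log-odds scale. The eye marker could also affect courtship, but your segment-free males share it and the background. Females of the two species may respond differently to males, yet that baseline difference is also present in the control, and scoring courtship depends less on acceptance than scoring mating would.

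Next comes sensitivity. With 100 males per cell, the standard error on a line's change in the 45-point gap is about nine percentage points. After correction for 15 comparisons, you should have roughly 80% power for a change of 30 to 35 points. That suits a search for major regions, since a full reversal would move the gap by well over 45 points, although small contributions could be missed. Retesting deals with chance hits.

That leaves whether hybrid females would do better, given that they are easy to produce. Their cues could be intermediate or resemble one parent's, so there is no reason to expect a sharper contrast, and adding them would require 1,600 more males. Nor does ready crossing undermine the pure females, because your males already discriminate clearly between them, and that discrimination is the trait you want to map.

Go ahead with virgin females of the two pure species, as planned.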